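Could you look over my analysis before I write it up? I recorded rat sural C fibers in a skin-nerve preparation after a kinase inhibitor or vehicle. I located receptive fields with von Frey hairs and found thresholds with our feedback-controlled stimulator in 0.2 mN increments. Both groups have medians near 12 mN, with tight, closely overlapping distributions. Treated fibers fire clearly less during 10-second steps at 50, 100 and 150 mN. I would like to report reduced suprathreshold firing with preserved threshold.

Your reading fits the measurements. Equal medians mislead when thresholds come from hand-applied filaments, whose forces are so widely spaced that a sizable shift can fit between neighbors. Your hairs served only to find the fields. The thresholds came from controlled increments of less than 2% of the median, so rounding could not have hidden a shift of consequence. Go ahead with the ordinary analysis on the recordings you have.

1. Show the individual thresholds and report the inhibitor-to-vehicle ratio with its confidence interval. As with any claim of similarity, state what change would matter and confirm that the interval excludes it.
2. Plot spike count against step force and compare groups, accounting for repeated steps within fibers and for fibers from the same rat.
3. Give the probe tip, increment size and response criterion in the methods, so that readers can see how finely threshold was resolved.

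With that interval in hand, you can say that the inhibitor reduced suprathreshold firing in C fibers while preserving mechanical threshold.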